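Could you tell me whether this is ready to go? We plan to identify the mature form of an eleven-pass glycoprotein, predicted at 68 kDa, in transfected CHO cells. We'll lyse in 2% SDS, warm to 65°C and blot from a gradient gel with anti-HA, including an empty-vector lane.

Antibody cross-reaction is the usual worry, but your empty-vector lane covers that. My concern is that you process an awkward molecule and then identify it by size alone. Processing can generate new species of believable size. PCR on unspliced plant bZIP60 template, for example, can yield an apparently spliced product, probably because hairpins disturb copying.

Your troublesome structures are the helices. In SDS, even at 65°C, they can drive most of the protein into a tidy aggregate band roughly 25% above the monomer. You would call that mature, and dismiss the real glycosylated monomer running below 68 kDa.

Add a comparison before naming any band. Extract membranes from the same cells overnight at 4°C in 1% dodecyl maltoside with protease inhibitors. Clarify, add reducing SDS buffer, and leave overnight unheated. Run this beside your lysate, and regard any upper band that harsh handling builds from the lower one as probable aggregate.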